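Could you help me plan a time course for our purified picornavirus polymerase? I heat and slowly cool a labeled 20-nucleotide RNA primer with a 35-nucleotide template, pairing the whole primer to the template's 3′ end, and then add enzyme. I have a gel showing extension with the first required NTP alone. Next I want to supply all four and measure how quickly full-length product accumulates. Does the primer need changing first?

Keep your primer and go ahead. Extra pairing becomes a concern when a promoter-binding polymerase grips the template tip and the primer overlaps it by only a few bases. There, a primer reaching past the base in the incoming nucleotide site can fail once that base's NTP is added. You preanneal 20 base pairs, so your enzyme meets a finished duplex, and ordinary design by duplex stability applies.

1. Anneal with a slight excess of template, and confirm on a native gel that nearly all the labeled primer is paired.
2. Preincubate the duplex with enzyme, then start the reaction with all four NTPs.
3. Quench samples in formamide and EDTA at times ranging from seconds to tens of minutes. Include zero-time and no-enzyme samples.
4. Run a denaturing gel with size markers. Full extension should give 35 nucleotides.
5. Divide the full-length signal by the total signal in each lane, and plot that fraction against time.

Report the result as an apparent rate of product formation, because enzyme binding and complex assembly may contribute to it.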